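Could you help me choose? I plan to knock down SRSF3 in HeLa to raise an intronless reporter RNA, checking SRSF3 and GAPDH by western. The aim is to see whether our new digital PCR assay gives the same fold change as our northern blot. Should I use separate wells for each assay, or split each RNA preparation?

You're removing a protein on which others depend, and that can produce an effect by several routes at once. In HeLa, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT. Even an RNA bound by SRSF3 may thus accumulate through lost decay machinery, so a claim of direct targeting would require blotting those proteins and acknowledging that route.

But this misleads only someone asking why the RNA rose. You're asking whether two assays agree on how much is present, and the route can't change that.

Keep your western as planned and split each preparation, so that differences between wells don't masquerade as disagreement. Normalise both assays to the same reference RNA and compare the paired fold changes.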